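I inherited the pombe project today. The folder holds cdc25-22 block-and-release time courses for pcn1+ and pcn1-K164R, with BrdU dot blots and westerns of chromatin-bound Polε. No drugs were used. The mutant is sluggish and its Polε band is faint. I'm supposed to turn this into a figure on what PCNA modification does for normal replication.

These signals come from polymerases working with a clamp that has both lost an attachment site and gained a different residue. Either change could lower them. Cells lacking the ubiquitin ligase Rad18 generally keep near-normal bulk speed, and neither that deletion nor loss of the SUMO ligase Pli1 detectably depletes bound Polε. My provisional legend will say "K164R impairs replication and is probably hypomorphic."

Not every lab sees the same thing, so I'll run rad18Δ, pli1Δ and rad18Δ K164R in our background, timing entry separately from progression. A phenotype counts as ubiquitin-dependent only if rad18Δ and K164R both have it and the double adds nothing. Redundant modifications will remain possible.

The figure should centre on rad18Δ, whose defect dot blots could miss. I'll sequence BrdU pull-downs, multiply each bin's enrichment over input by the genome fraction replicated, and divide by that bin's final value. At equal overall progress, I expect late regions to trail while early origins keep pace. Lower PCNA loading in late S and more S1-sensitive gaps would back that up.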